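It is easy to read "steady state" as meaning that two cultures are interchangeable. Protein-producing yeast shows otherwise. Cultures kept longer on a slow continuous feed can need more maintenance sugar and lose more viability when later brought near zero growth, though all were nominally steady. The cause is unknown.

Equal doses offer no better guarantee. Azide, which blocks respiration, slows the movement of particles inside yeast strongly when added directly, but only modestly after a sugar-free wash. Direct addition probably acidifies the cells more.

Both outcomes depend on what preceded the measurement.

Consider a worked case.

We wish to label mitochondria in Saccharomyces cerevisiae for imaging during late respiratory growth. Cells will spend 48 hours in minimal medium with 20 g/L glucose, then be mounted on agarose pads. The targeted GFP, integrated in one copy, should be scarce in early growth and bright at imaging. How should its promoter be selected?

The cells must perform in one phase after living through another. Since physiology lags behind surroundings, data from cells that never made that passage may mislead. Glucose depletion stands where the holding period and the wash stood. A promoter picked from ethanol-grown cultures could give dim images, suggesting a targeting defect. Merely standardising the history would leave them consistently dim.

The tempting candidate, ADH2, is about thirtyfold weaker after the diauxic shift in minimal medium than on ethanol alone, perhaps because protein synthesis has become limited. SSA1 and HXT7 start rising at about eight hours and peak near 48 and 24 hours respectively. Begin with SSA1, but verify it, as the evidence is slight. Compare the three at one locus, with a GFP-free control, sampling early, every four hours around the shift, and at 48 hours. Keep the one that is dim early and brightest at imaging time.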